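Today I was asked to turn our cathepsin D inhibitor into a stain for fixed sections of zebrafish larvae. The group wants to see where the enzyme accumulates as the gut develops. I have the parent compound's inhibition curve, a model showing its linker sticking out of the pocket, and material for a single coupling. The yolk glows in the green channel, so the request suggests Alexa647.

That dye is about as big as my inhibitor, so I would be making a new ligand, however exposed the linker is. Dye choice can shift potency a hundredfold, enough for a probe to stain live overexpressing cells yet fail after fixation. Binding therefore comes before yolk background. I will couple the sulfonated rhodamine Alexa488 instead of the cyanine Alexa647. That preference rests on limited BACE1 evidence, so I will assay the conjugate beside its parent, then check that it stains our fixed sections and that unlabeled inhibitor blocks it.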